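# The customary RUPP clip cuts aortic flow by about 85% at placement

Reduced uterine perfusion pressure (RUPP) surgery in pregnant rats customarily uses an aortic clip with a 0.20–0.23 mm gap. Even a 0.23 mm clip cuts downstream aortic flow by about 85% in the first minutes after placement. Assuming the 35–40% reduction associated with the model therefore badly understates the initial restriction, which affects the hindquarters as well as the uterus.

One untested explanation for the discrepancy is that the customary gap is simply too narrow. Alternatively, anesthesia and vessel spasm may temporarily deepen the fall.

If you need only uteroplacental restriction, omit the aortic clip and place clips with 0.10 mm gaps on both uterine and both ovarian arteries. This selective procedure preserves aortic flow and raises blood pressure about as much as conventional RUPP, but is no gentler on the uterus. Both procedures reduce litter size by more than half, and neither assures proteinuria or fetal growth restriction.

If you need a specified aortic flow reduction at placement, check your clip in a few pilot dams. Under steady anesthesia, record downstream flow with a probe for ten minutes before and five minutes after clipping. Include shams with the same dissection and a clip on fat; their flow should stay steady. If the reduction is near your target, keep the clip. If it is excessive, pilot wider gaps. This check measures the initial restriction without identifying why it is severe.

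For an acute reduction of 35–40%, first try about 0.43 mm, a gap suggested by practical experience, and adjust it against your readings. Recheck blood pressure, because a wider clip may not produce hypertension. Flow may partly recover over hours or days, so for a lasting reduction, choose the gap by comparing flow with shams on the day that matters.

The severe fall is established for 0.23 mm silver clips in anesthetized Sprague-Dawley dams on gestational day 14, with the ovarian arteries also clipped. Do not assume that other strains or tighter clips escape it.

Keep the customary gap when replicating conventional RUPP work, or when you need raised blood pressure and can accept hindlimb ischemia, which in practical experience occasionally causes paraplegia. Report the initial restriction as severe. Otherwise, use selective clipping to spare the hindquarters, or calibrate the gap for a particular aortic flow.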